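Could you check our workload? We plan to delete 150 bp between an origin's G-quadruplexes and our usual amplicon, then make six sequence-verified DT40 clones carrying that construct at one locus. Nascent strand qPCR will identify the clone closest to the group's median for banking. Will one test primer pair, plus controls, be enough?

Your deletion moves the observation point, and a changed view can imitate changed biology. In growing pigs, for instance, labelled brain sites can disappear under the edge of a skull opening without losing their label.

Here, the closer amplicon may well inflate enrichment, since a shift below 200 bp can roughly double it even with long strands. Comparing against the parent would require matched distances. But you are comparing six clones with identical spacing, and multiplying every value by the same factor cannot change which lies nearest the median.

One pair is enough. Run it on all six, normalise each preparation to your endogenous origin, and bank the clone nearest the middle.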